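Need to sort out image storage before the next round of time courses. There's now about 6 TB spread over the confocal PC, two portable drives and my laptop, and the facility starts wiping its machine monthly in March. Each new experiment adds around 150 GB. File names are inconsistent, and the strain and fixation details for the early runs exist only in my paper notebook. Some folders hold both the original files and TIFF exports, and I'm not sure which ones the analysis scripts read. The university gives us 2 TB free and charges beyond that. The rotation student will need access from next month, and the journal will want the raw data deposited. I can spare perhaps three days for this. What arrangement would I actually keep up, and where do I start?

Keep one master copy on backed-up university storage and pay for about 8 TB, since juggling drives won't last.

1. On day one, request the quota and student access, then copy everything with checksums, confocal PC first.
2. On day two, photograph your notebook and make a spreadsheet listing each experiment's folder, strain and fixation, starting with the data you are publishing. Old filenames stay, so scripts need only path changes.
3. On day three, check which files the scripts read and rerun one analysis. TIFFs stay until you can regenerate them.

Each new experiment gets a dated folder, read-only originals and a spreadsheet row before you leave the microscope. The portable drives become spare backups, and the spreadsheet supplies the metadata for a free BioImage Archive deposit.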